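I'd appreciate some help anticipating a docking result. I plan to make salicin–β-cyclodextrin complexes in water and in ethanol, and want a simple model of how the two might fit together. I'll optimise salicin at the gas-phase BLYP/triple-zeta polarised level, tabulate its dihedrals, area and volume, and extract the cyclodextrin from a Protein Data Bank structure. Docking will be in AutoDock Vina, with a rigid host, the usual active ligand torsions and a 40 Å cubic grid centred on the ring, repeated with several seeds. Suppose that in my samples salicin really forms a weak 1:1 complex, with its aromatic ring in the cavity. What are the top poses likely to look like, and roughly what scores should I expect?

The β-cyclodextrin cavity is roughly 6–6.5 Å across and 8 Å deep, which suits a benzene ring. Vina rewards close packing, hydrophobic contact and hydrogen bonds, so it should tend to bury the ring and put the hydroxyls near the rims.

Gas-phase optimisation may fold salicin around internal hydrogen bonds that solvent would loosen. To affect the docking, though, that shape would have to persist, and Vina resamples the active torsions. It retains bond lengths, angles and the glucose chair, which change little with solvent. Your tabulated dihedrals will describe one gas-phase conformer, but the volume will barely differ, and the starting geometry should not materially alter poses or scores. The box is generous, and several seeds should find similar solutions for so small a system.

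Vina's empirical score does not distinguish water from ethanol and is only a loose guide to affinity. A weak association of 10–100 M⁻¹ corresponds to about −1.4 to −2.7 kcal/mol, and the score will probably look more favourable than that.

Expect top poses with the aromatic ring in the cavity, the glucose projecting towards a rim, often the wider one, and the sugar and hydroxymethyl groups hydrogen bonding to rim hydroxyls. Reversed or more deeply threaded poses may score almost equally. As a rough estimate, the best scores should be −4 to −6 kcal/mol, with the leading poses within about 0.5 kcal/mol of one another.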